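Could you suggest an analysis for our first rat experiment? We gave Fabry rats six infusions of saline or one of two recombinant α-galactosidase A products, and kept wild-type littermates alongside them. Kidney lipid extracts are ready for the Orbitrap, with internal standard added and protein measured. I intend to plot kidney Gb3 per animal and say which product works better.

Split the Gb3 by ceramide hydroxylation before plotting it. In Fabry mouse kidney, enzyme lowers the non-hydroxylated species while those with one or two extra hydroxyls barely move. That puts a floor under the total and makes unequal products look alike. The mouse evidence is limited, and you will need to verify the pattern in rats.

Acquire all three classes, spaced by 15.9949 Da, across roughly C16 to C26 with unsaturated forms. Set the species list and assignments from pooled saline and treated extracts. Normalize to internal standard and protein, then calculate three class sums per rat.

Next, tabulate 100 × treated/saline for each class and the total. If the hydroxylated classes stay near 100%, and chain length or unsaturation explains the pattern no better, compare products on the non-hydroxylated sum, using a geometric mean ratio and confidence interval. Show the other two classes separately as remaining storage. If they fall, report that as a finding. Should both products bring the responsive class down to your wild-type level, you will need a lower dose to rank them.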